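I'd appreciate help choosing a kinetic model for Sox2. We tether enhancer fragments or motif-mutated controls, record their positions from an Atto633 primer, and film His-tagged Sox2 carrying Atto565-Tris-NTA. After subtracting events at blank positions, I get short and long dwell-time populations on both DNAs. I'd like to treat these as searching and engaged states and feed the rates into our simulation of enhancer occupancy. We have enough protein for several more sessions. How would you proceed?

First establish that both populations come from Sox2 contacting DNA. Atto565-Tris-NTA has been reported to stick to Atto633, so one of your states could include label held by the mapping dye. Blank positions have no such dye and cannot correct for it. Nor would I trust bleaching, which leaves the damaged dye attached.

Reorder the fluorescent primer with an NdeI site about six bases from its 5′ end, checking that neither fragment has another. Map the DNA and fiducial beads at low power. Digest on the stationary stage in the dark, for a time that took spot loss to a plateau in a pilot. Rinse thoroughly, realign, and drop any positions still lit. Then start filming, add Sox2, and collect dwells at the stored coordinates. Stain a spare chamber to confirm that the DNA survives.

The strength of this sticking isn't established, so compare cleaved and uncleaved mutant DNA, using labeled Sox2 and the label alone. If they agree, your existing movies are usable. Otherwise, choose the number of states and fit your simulation's rates from cleaved templates only.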